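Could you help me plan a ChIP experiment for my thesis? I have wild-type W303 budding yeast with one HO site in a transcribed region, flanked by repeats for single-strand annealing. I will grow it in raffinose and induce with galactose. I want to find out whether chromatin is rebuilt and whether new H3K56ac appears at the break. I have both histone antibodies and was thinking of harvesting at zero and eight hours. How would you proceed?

Your two questions need different readouts. The loss and recovery of total H3 will show reassembly. Ordinary ChIP will show no rise in H3K56ac per H3, however, because sirtuin deacetylation keeps the mark from building up. The main changes you need are a parallel culture with a sirtuin inhibitor and much closer sampling.

1. Split one culture. Add 25 mM nicotinamide to one half and keep it present throughout. Leave the other untreated.
2. Take a precut sample from each, then add galactose to both.
3. Sample closely from induction through repair. Every half hour is a reasonable start, adjusted to your strain's repair timing. The signal fades even with the drug, possibly through histone exchange or incomplete inhibition, so your eight-hour harvest could miss it entirely.
4. Save input and immunoprecipitate H3K56ac and total H3 from every sample. Run qPCR 0.6 kb from the break and at an uncut locus such as SMC2.
5. For each locus, calculate (H3K56ac IP/input)/(H3 IP/input), and divide by that culture's precut value.
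6. Follow cutting, repair and H3 recovery in both halves. The drug could contribute to a rise by changing repair or local H3 levels.

Expect a transient rise at the treated break alone. With similar repair and H3 recovery in both halves, that fits masking by deacetylation. An equal rise at SMC2, or shifted repair, points to a broader drug effect. If the untreated break shows a rise, you don't need the drug to see the mark. If neither half does, confirm cutting, drug activity and antibody specificity before concluding anything.

This pattern is known at one HO site in a transcribed region, so keep both cultures when you try your own or any other site. Answer the rebuilding question from untreated total H3, and the H3K56ac question from the paired time course.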